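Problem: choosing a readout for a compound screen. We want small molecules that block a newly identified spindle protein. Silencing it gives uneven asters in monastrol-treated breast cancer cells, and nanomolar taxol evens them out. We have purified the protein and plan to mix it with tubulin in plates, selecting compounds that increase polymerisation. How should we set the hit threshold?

Solution: first establish which way a hit should move the signal. Depleting an assembly promoter can also produce your phenotype, and blocking such a protein would reduce polymerisation. Compare tubulin assembly with and without the protein, at tubulin concentrations where controls do and do not assemble, and verify filaments by microscopy. Then compare spindle regrowth after chilling in silenced and control cells, including time zero. If both indicate promotion, select compounds that lower the signal. Reports of this reversal are sparse and inconsistent, so test your own target before ordering plates.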